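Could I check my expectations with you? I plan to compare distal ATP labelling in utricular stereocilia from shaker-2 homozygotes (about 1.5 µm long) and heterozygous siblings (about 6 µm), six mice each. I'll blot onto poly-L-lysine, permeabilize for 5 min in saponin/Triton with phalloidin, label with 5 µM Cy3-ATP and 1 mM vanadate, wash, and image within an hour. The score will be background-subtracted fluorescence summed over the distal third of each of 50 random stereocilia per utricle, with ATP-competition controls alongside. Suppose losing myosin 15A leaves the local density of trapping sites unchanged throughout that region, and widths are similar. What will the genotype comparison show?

The thing to follow is how much stereocilium goes into each score. The distal third is about 2 µm long in a heterozygote and about 0.5 µm in a homozygote. Summed fluorescence is roughly site density multiplied by the amount of structure measured, so with equal density and similar widths, the mutant region holds only a quarter as many sites. Background subtraction and ATP competition won't remove this difference, because the extra signal in the longer stereocilia is real, specific labelling.

Could concentration of label at the tip rescue the comparison? If nearly all the sites sat in a small cap that fitted inside both windows, the sums could be similar. However, you are supposing unchanged density throughout the region, so the extra length contributes signal. Some tip enrichment would soften the difference, and intensity profiles along the stereocilia would show by how much.

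Optical blur is a smaller concern. A 0.5 µm window is only about twice the lateral resolution for Cy3, so proportionally more light will spill beyond the mutant tip. That might shift the score by roughly ten to twenty percent, which is modest beside the fourfold length effect.

You should therefore expect homozygotes to score about 25% of their heterozygous siblings, an apparent 75% loss of labelling with no change in site density. It would be easy to misread that as evidence that myosin 15A supplies or delivers most of the distal trapping sites. I would instead use the same absolute window in both genotypes, such as the terminal 0.5 µm with an identical margin beyond the tip, on well-separated stereocilia outlined by phalloidin. Report the competable signal in that window, along with profiles aligned at the tip. Under your assumption, that comparison should give a ratio close to one.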